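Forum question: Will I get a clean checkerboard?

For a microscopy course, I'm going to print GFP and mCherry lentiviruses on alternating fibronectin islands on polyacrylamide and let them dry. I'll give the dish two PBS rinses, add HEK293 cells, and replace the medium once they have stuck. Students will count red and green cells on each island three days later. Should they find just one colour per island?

Best answer: Expect some wrong-colour cells, and more with that protocol than you need to have. On these arrays, both rinsing before seeding and washing after attachment increase cross-contamination. Drop the PBS rinses and the early medium change. Put the cells directly on the fresh print at 40% confluence, wait 30 minutes at room temperature, then incubate in that same medium. Islands should be largely one colour, though students may still spot a few cells showing the neighbour's. Restore a rinse only if it gives cleaner islands than unrinsed dishes from the same printing.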